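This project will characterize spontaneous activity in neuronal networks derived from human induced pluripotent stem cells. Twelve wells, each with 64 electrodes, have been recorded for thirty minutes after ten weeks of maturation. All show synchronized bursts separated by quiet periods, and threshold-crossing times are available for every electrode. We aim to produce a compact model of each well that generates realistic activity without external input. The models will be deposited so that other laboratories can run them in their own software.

Spikes will be counted in 10 ms bins and fitted with a coupled generalized linear model. The expected count will be λ = λmax/(1 + exp(−H))^γ, with λmax and γ estimated and H equal to bias plus filtered network spikes minus adaptation. Counts will be negative binomial. The shape r will be fixed at five times the median electrode's mean count, after checking that this lies near the boundary between quiet and burst activity.

Adaptation will take the place of self-history terms. Each of five variables will track the electrode's count S through c ← c(1 − dt/τ) + S·dt/τ, with fitted gains and time constants common to all electrodes.

Acceptance will depend on free simulation matching recorded burst duration, size, spacing and activation order. Accuracy one step ahead does not show that a model can burst.

The sampling rule will be deposited as a required component of each model. Users with Poisson software will multiply λ by an independent Gamma(shape r, scale 1/r) variate for every electrode and bin before sampling, which yields exactly the fitted distribution.

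Depositing weights alone would fall short because count noise appears to terminate bursts, even alongside adaptation. Variance relative to Poisson is 1 + λ/r, which is close to one at rest and large during bursts. Near saturation, high counts contribute little further excitation, whereas consecutive zeros can extinguish it. We therefore expect Poisson sampling of unchanged parameters to give frequent, prolonged bursts. Re-estimating under a Poisson likelihood is a separate change, expected to give very few bursts because the resulting couplings may not support sustained activity.

These expectations have only qualitative support and may not transfer to human cells. For each well, we will simulate both samplers with identical parameters and report the differences in duration and rate. Smaller differences are anticipated wherever burst λ stays well below r or adaptation alone ends bursts.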